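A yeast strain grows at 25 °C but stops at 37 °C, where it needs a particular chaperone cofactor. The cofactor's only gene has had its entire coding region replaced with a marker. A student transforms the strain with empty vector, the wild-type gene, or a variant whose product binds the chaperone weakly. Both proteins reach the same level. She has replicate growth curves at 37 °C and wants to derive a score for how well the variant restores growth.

Begin by listing the forms of cofactor that can bind the chaperone. In a host that makes a temperature-sensitive version, inactive protein may persist and compete. The variant's share of bound partner is then (M/Km)/(M/Km + R/Kr), where M and R are the free variant and resident concentrations and Km and Kr are their dissociation constants. A weak binder suffers most. Resident subunits of a self-assembling protein can also make a faulty variant look sound. Reports vary on both effects, so with such a host one checks by removing the resident protein.

Here the whole coding region is gone. The strain is heat-sensitive because it lacks the cofactor, so R is zero, the share is one, and no mixed assemblies can form. The ordinary comparison is valid, and the score follows in five steps.

1. During exponential growth, blank-corrected optical density follows OD(t) = OD(0) × exp(μt). Taking logarithms gives a straight line with slope μ. Fit that slope for each culture after it has adjusted to 37 °C.
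2. The empty-vector rate, μ0, represents growth without any cofactor. The contribution of wild type is therefore μW − μ0, and that of the variant is μV − μ0.
3. Divide one contribution by the other to obtain percent rescue: 100 × (μV − μ0)/(μW − μ0). Zero means no rescue, and 100 means wild-type growth.
4. Calculate this for each independent replicate, using controls from the same run, and report the mean and spread.
5. Interpret the score alongside the protein levels. Since these match, a score clearly below 100 reflects a shortcoming of the variant itself at 37 °C.

The score describes growth at this temperature and expression level, and it need not be proportional to binding affinity. The student can calculate it from the curves she already has, with no additional host.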